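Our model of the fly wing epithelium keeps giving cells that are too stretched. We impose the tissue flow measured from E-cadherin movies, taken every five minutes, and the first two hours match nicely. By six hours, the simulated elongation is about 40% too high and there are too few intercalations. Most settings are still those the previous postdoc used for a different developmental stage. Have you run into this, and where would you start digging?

I'd start with the inherited settings that control intercalation. With flow imposed, any shear that rearrangements don't absorb goes mostly into cell stretch, so a small T1 deficit can look fine early and accumulate. Assuming a vertex model, I'd check these in order.

1. The T1 length threshold may be too small for this stage's cells. Look for junctions lingering just above it, try two and four times the value, and check that flips aren't immediately reversing.

2. Junctions may shrink too slowly. If few even approach the threshold, lower the friction relative to tension or add tension fluctuations, calibrated against measured junction length fluctuations. If T1 orientations are wrong too, revisit tension anisotropy.

3. Division rates may belong to the old stage. Divisions along the long axis relieve stretch, so impose the measured rates and orientations.

The quickest way to narrow it down is to split cumulative shear into shape change, T1s, divisions and extrusions in both movie and model, using the triangle method in TissueMiner. Sample the simulation every five minutes too, so transient flips count equally, and see which contribution diverges first.

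Fit elongation and T1 shear together, then test on another wing. If no plausible settings match both, impose the measured T1 shear. Recovering the right elongation would point to a missing active rearrangement mechanism.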